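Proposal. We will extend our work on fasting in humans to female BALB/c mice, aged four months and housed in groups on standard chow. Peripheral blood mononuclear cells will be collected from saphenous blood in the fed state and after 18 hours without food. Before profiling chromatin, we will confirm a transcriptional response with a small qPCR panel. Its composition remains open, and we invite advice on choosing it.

Review. The project moves into a new organism, while its idea of a normal response comes from the old one. Controls chosen from such experience can fail even when an intervention succeeds, since conserved genes need not be regulated identically. If those controls decide which samples go forward, valid material is lost.

The natural picks from the human work would be the PPARα targets Cpt1a, Slc25a20 and Plin2. Yet in male C57BL/6 mice fasted for 24 hours, the first two can show no clear rise in these cells, and the third can fall. You could thus withhold responsive samples from profiling. No cause has been established, results vary by laboratory, and your sex, strain and duration all differ, so for your animals this remains a suspicion.

I recommend making the SREBP-1 pathway genes Srebf1, Insig1 and Scd1 the leading candidates, with a decrease as the expected result. Test them beside the human markers in a pilot using your own mice and fasting period. Draw fed blood two hours after lights-on, and fasted blood at the same hour about a week later. Establish independently that weight, glucose and insulin fall and β-hydroxybutyrate rises. Adopt the three candidates if they are readily measurable in fed cells and decline across the fasted group.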